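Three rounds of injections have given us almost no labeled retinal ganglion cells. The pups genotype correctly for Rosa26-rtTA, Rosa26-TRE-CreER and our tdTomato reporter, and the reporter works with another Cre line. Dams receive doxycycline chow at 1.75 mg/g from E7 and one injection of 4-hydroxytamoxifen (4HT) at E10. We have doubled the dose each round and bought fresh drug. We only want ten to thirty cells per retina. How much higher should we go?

Start the chow at E3 and return to your lowest 4HT dose. Your E7 start is the likeliest cause of the blank retinas. Unless it is activated early in embryogenesis, the Tet-responsive promoter can stop responding, probably because it becomes epigenetically silenced. There is then little CreER for any amount of 4HT to act on.

Switch females to the chow three days after the plug, without waiting for signs of pregnancy. Keep the injection at E10 and withdraw the chow at E11. Hold this schedule constant while you repeat the dose series, because the earlier rounds say little about the dose you will now need.

Add chow-only litters, and give positive-control litters chow from conception plus 4HT. If the chow-only retinas contain labeled cells, reduce the doxycycline or begin at E4. Choose the dose giving the most traceable retinas, and allow for roughly a third remaining blank.

Silencing has not been directly demonstrated in this line, but you can test the timing by running E3 and E7 starts side by side.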